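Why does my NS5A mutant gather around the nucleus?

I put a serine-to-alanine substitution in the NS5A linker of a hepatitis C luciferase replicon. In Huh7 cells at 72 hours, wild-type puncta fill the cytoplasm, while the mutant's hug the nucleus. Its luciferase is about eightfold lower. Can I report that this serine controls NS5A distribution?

Not yet, because weak replication might explain the pattern. Image both replicons beside two equally impaired, unrelated mutants, such as domain II substitutions. Match them on 72-hour luciferase divided by its four-hour value, relative to wild type, and on NS5A protein. If only yours clusters, low replication alone is not the explanation. If the controls cluster too, specificity is unproven.

Plasmid expression is a useful complement, but verify either outcome during replication, since some mutants cluster only from plasmids. Results vary between labs, so check that yours repeats across independent electroporations.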